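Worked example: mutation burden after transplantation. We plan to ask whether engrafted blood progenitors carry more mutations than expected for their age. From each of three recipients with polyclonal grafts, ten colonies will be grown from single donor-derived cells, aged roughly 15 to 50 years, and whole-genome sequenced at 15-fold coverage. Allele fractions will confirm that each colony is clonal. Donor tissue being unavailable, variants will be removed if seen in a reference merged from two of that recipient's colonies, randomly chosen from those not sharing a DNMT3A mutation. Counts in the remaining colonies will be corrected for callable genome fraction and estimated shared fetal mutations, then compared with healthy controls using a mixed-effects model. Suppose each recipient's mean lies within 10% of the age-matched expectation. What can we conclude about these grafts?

We can start with the scale of the signal. Blood progenitors acquire roughly 15 to 20 substitutions a year on top of a few dozen present at birth. Cells aged 15 to 50 years, counted from the donor's birth, should therefore carry roughly 300 to 900. Our 10% margin is about 30 to 90 mutations, or two to five years of ordinary ageing.

Could the reference subtract a real excess? Any somatic mutation that a test colony shares with a reference colony will be discarded as germline. To hide even 100 extra mutations per cell, much of our sample would have to share years of postnatal ancestry with those two colonies. That could happen in a graft dominated by one clone, but these grafts are polyclonal, and we have kept colonies sharing a DNMT3A mutation out of the reference. Randomly chosen lineages will usually have separated during early development, so they share few mutations, and we already correct for those. An occasional unrecognised relative would lower one colony's count, with a much smaller effect on the mean of eight.

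We might also wonder about missed calls at 15-fold coverage. A heterozygous mutation in a clonal colony should appear in seven or eight reads on average, so most are detectable, and the callable-genome correction handles poorly covered regions. Mutations arising in culture mostly sit at lower allele fractions. Neither effect is likely to conceal a substantial increase.

We can conclude that the sampled engrafted progenitors carry about the burden expected for their donor-based age, with no sign that transplantation added a large number of mutations in these three recipients. A small excess of a few tens of mutations remains possible, and the model's confidence interval will set the actual upper bound.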